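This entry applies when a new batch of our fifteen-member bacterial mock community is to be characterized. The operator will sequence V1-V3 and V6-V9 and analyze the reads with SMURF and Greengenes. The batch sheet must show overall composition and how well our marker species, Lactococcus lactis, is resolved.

1. Reconstruct both regions together for composition, because this lowers average ambiguity.
2. Reconstruct each separately, because about four mock species in ten resolve better in their stronger region than jointly. Reuse the reads, references and filters so that runs are comparable.
3. In every run, merge groups by species, discard species below 0.1%, and renormalize, so that split species count whole.
4. Calculate exp(Shannon entropy) across all L. lactis candidates to measure its ambiguity.
5. Enter all three values on the sheet, since the joint value alone hides losses.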